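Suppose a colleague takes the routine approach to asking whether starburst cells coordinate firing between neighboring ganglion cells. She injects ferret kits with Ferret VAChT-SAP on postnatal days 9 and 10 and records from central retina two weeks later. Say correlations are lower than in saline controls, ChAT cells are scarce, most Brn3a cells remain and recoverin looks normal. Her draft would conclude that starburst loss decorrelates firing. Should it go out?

The conclusion needs changing, because none of her three markers shows horizontal cells. In developing central ferret retina, this treatment depletes them by around 90%, as heavily as the intended target, and leaves the retina thinner. Surviving ganglion cells and normal-looking photoreceptors are entirely consistent with that damage. A picture of selective antibody staining would not rescue the argument either.

She should take spare sections from both groups, stain for calretinin, and count the cells along the outer edge of the inner nuclear layer at equal eccentricities. She should expect a steep drop and confirm it with calbindin. Counts of the other classes and a measurement of retinal thickness will complete the picture across the layers.

Those numbers will describe the lesion without revealing which missing population matters for correlated firing. The draft should go out with the counts added and its claim rewritten as, "Immunotoxin treatment disrupts retinal circuitry and reduces correlated firing."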